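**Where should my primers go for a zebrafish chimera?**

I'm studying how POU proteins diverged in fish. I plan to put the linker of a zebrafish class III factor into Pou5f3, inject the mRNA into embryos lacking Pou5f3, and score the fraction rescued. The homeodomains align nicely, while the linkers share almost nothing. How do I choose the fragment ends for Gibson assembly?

**Best answer:** Most people count backward from a conserved homeodomain position and trade equal stretches. That fails when the donor has a longer basic cluster at the homeodomain's front, because part of it travels with the linker. Poor rescue could then reflect an altered DNA-binding edge.

Highlight the whole stretch of lysines and arginines in each fish protein separately, even where it precedes the annotated domain. Line up the first residues and the last residues, absorbing any difference with a gap in the middle.

Your donor fragment should finish on the codon before its highlighted stretch, and the backbone should pick up on the first highlighted codon of Pou5f3. Don't pad or trim to restore the original size. At the upstream end, overlay models and switch parents after the last equivalent residue of the POU-specific domain. Translate both overlaps to make sure the cluster is exactly Pou5f3's.

Support comes from a single mouse protein pair, so the effect in fish is uncertain. Clone any debatable junction both ways, inject alongside wild type, and check that protein levels match. Only the shared loss of rescue belongs to the linker.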